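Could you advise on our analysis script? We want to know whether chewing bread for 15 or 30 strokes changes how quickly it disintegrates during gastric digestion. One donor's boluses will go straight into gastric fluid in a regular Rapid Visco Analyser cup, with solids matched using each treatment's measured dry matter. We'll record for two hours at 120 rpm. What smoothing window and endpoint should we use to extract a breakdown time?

Longer chewing adds saliva, which would ordinarily raise a worry about dilution, but matching solids deals with that. The harder question is whether the trace will contain a breakdown time at all. When a cohesive mass sits in thin liquid in a smooth-walled container, stirring can move it bodily without pulling it apart. It probably needs to be caught between something moving and something still.

Your paddle supplies the movement, but the regular cup has nothing to catch a bolus on. Disintegration is likely to be delayed, and a lump circling steadily could produce a level curve that your script would score as finished. Nor could you correct the viscosity afterwards, since even the sign of its error is unknown.

So alter the cup before writing the script. With the standard paddle left as it is, mount three plastic strips of 1 × 1 × 50 mm vertically on the wall, a third of a turn apart. These baffles leave a gap of about 1 mm. Check for free rotation and watch that no lump stays on the paddle, then use identical settings for both treatments.

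Record every second from the start, and apply no smoothing to the trace you use for timing. It should show brief spikes, probably from fragments larger than about 2 mm catching at the strips. They won't give fragment sizes or counts, so wet-sieve the neutralised digests the same day as an independent check. Take the time at which spiking ceases as your endpoint, and present it as a qualitative indication of which treatment disintegrates first.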